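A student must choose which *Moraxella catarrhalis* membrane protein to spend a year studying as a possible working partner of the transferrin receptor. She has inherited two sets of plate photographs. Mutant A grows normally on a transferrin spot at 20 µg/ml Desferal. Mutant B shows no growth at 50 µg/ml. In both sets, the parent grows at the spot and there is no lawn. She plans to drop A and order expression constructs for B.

**1. What could a quick decision get wrong?**

She could discard an essential partner and spend her year on an accessory protein. With little chelator, cells can grow on transferrin without its receptor even though no lawn forms. With a lot, losing an indirect contributor such as the transporter CopB can abolish growth.

**2. What should she do before ordering?**

She should plate the parent and a mutant lacking the receptor TbpA across 10–50 µg/ml Desferal, keeping only concentrations where that mutant fails and the parent grows strongly. She should then test A and B at both ends of that range, with the receptor mutant alongside. Lactoferrin needs the same treatment, calibrated separately with an LbpA-null strain.

**3. Which outcome would justify the investment?**

A mutant that fails throughout the transferrin range but grows on lactoferrin is the stronger lead, although this does not prove physical partnership. Residual growth where the receptor mutant fails, or impairment on both proteins, suggests an indirect role. She should check with complementation and double mutants before committing.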